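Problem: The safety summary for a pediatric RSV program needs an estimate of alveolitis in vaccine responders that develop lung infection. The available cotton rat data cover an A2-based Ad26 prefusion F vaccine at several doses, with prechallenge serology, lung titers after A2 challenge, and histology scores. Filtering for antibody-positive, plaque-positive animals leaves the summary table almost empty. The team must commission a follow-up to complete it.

Remedy: Order a follow-up that pairs marginal vaccination, 2×10⁵ to 6×10⁵ viral particles, with 10⁵ pfu of RSV B Wash 18537. Both changes matter, since matched protection is nearly all-or-none and higher vaccine doses also block subgroup B. Do not raise A2 to 10⁶ pfu, which adds hardly any infected responders and tends to inflate background alveolitis. This window rests on one vaccine and one B strain, so pilot your lot for roughly three quarters seroconversion. Meanwhile, state in the summary that pathology during breakthrough remains unassessed.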